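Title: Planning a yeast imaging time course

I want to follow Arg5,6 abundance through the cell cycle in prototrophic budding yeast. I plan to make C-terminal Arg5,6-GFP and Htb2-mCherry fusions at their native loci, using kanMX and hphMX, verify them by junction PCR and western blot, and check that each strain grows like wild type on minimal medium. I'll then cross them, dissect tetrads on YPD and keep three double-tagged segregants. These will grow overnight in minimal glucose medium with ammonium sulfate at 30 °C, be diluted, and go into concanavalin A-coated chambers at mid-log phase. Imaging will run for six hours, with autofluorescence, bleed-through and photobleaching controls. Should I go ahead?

Let's start with what the GFP will be attached to. C-terminal tagging ordinarily assumes that one gene gives one polypeptide that stays in one piece, so following its tail follows the whole protein. Arg5,6, however, is a precursor that enters mitochondria and is cut into two enzymes. The N-terminal part becomes Arg6, acetylglutamate kinase, and the C-terminal part becomes Arg5, the reductase. Our GFP stays with Arg5.

The two enzymes are made in equal amounts and can associate, but after cleavage they need not be degraded together. If the kinase were removed at one stage of the cycle, we could see a flat trace and miss it. Cleavage also changes the western blot. As rough estimates, the intact fusion would be 120 kDa, while mature Arg5-GFP would be 65 kDa. We could easily mistake the correct product for a breakdown fragment and discard a good strain.

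Could the tag disrupt import or activity? Both enzymes are needed to make arginine, so normal growth on minimal medium argues against serious damage. That medium also avoids repression by added arginine, and overnight growth should dilute out the effects of YPD. Ammonium sulfate weakens G418 selection, but our integrated tags need no selection during imaging. The two loci lie on different chromosomes, so about a quarter of spores should carry both, and the planned optical controls cover the risk of a dim mitochondrial signal beside a bright nucleus.

I would go ahead with the same strains and imaging, with one change of interpretation: we treat the reporter as Arg5-GFP throughout, expecting the processed band on the blot and reporting mitochondrial fluorescence as a measure of the reductase. I am confident about the cleavage. Whether the two enzymes actually turn over differently is uncertain, so extending the result to Arg6 would risk misleading us.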